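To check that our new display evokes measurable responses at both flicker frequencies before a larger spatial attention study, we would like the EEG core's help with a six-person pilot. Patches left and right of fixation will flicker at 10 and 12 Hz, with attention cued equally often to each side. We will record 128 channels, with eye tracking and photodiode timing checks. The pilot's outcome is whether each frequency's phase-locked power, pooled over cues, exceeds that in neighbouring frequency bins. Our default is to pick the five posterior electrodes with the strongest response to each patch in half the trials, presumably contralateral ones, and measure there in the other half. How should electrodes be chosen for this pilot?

My first concern is circularity, since the best five of 128 channels will look good even in noise. Choosing in one half of the trials and measuring in the other removes that bias.

Will the best electrodes be contralateral? Cortical folding can put the maximum near the midline or even on the same side as the patch. But the default searches posterior sites for each patch, so it doesn't depend on that presumption. With six people, a fixed cluster would be more likely to miss a real response.

Attention should change the amplitudes, but cues are balanced and pooled, and the pilot isn't estimating an attention effect. Eye tracking covers glances towards a patch, and the photodiode covers timing faults. The two frequencies share no harmonic below 60 Hz, and even a one-second window separates their fundamentals.

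That leaves alpha, which is strong at posterior sites and overlaps both frequencies. Could it hijack the selection? Averaging waveforms before computing power reduces randomly phased activity in proportion to trial count, so fifty trials, say, would cut alpha power fiftyfold while preserving the driven response. I'd expect any response large enough for the main study to lead the ranking.

What if there is no response, though? Averaging shrinks the neighbouring bins by the same factor, so the residual spectrum keeps its shape. Someone with a sharp alpha peak at 10 Hz could still exceed the neighbouring bins, and would tend to do so in both halves. Fine frequency resolution would limit this, but I don't know the epoch length or peak widths. I can check it in the same data by randomising each trial's phase, which preserves alpha power and destroys locking. This affects how I read a small excess, but gives me no reason to choose different electrodes.

I'll keep the default, selecting five posterior electrodes per person and patch in half the trials and measuring in the rest. My one precaution is to confirm that the held-out excess over neighbouring bins beats its phase-randomised distribution.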